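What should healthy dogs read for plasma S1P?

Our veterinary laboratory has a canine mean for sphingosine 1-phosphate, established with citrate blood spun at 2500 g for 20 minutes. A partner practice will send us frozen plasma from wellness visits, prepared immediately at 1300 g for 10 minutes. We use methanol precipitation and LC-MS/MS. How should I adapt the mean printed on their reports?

Start with platelet counts, because the settings alone cannot tell you which way to adjust.

The tempting move is to raise the mean to allow for platelet S1P. That suits platelet-rich plasma, such as you get at 300 g. In human citrate plasma, though, 1000–2000 g for 10 minutes can remove most of that contribution, while 2000 g or more for 20 minutes can push S1P slightly back up. Leakage from squeezed red cells is an unproven explanation. The human evidence is limited and varies by laboratory, so you need to verify the direction in dogs.

1. Have the practice keep its setting fixed and count platelets before freezing. Count yours too, since removal differs unpredictably between sites. If theirs retains many, have them routinely re-spin the separated plasma at 15,000 g for 10 minutes.
2. Once both preparations prove platelet-poor, tentatively expect theirs to read a little lower. A factor of 0.9 is a planning guess and should stay off reports.
3. Split fresh blood from each of several healthy dogs between the final procedures. Take ln(practice/laboratory) for each dog, average these, and exponentiate the average and its confidence limits. Multiply your canine mean by the result.
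4. Make sure both datasets handle the nominal 10% citrate dilution alike.
5. If you can measure canine apolipoprotein M, check its Spearman correlation with S1P. Healthy humans give roughly 0.6, which may not carry over. High S1P with weak correlation suggests platelets or clotting, but good correlation cannot exclude a hard-spin bias.

In the assay, use co-eluting deuterated S1P, since C17-S1P can experience different ion suppression, and make calibrators in fatty-acid-free albumin. If the practice ever sends serum, do not apply this mean, because clotting releases substantial extra S1P.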